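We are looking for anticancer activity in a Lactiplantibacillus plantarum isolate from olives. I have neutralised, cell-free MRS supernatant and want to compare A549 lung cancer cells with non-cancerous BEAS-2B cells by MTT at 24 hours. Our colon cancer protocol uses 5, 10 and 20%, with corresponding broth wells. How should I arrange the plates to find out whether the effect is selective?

Change the doses first. Plain MRS can cost BEAS-2B half its signal at around 3%, while H69 biliary cells need tenfold more, so protocols do not travel between lines. Matched wells cannot correct for overwhelming broth damage.

Run supernatant beside pH-matched broth on both lines, halving from 4% down to 0.0625%. Judge selectivity only where broth preserves roughly 90% viability in both, dividing supernatant viability by broth viability at each dose. My figures have limited support and exclude A549, so trust your own titration.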